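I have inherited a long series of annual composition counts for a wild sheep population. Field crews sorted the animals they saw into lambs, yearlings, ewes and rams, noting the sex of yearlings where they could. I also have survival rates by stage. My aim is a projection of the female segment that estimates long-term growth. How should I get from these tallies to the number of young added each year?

Counts like yours come from quick judgments of distant animals, and a yearling of either sex can look much like a grown female. Crews recognize some and enter the rest as ewes. That fraction is unknown and differs between surveys, so having a yearling category does not give you a clean ewe count. Dividing lambs by ewes and multiplying by breeders will tend to produce too few young.

I would proceed in three stages.

First, define each year's R as lambs divided by the sum of ewes and all male, female and unsexed yearlings. Moving animals among those categories leaves R unchanged.

Second, add 0.5 × R × (A + 2Y) female lambs, where A and Y are your projected adult and yearling females at the census when those lambs are counted. Yearlings appear because they are in the denominator, even though they do not breed. Doubling supplies the males your model lacks, assuming crews encounter yearlings of each sex equally.

Third, confirm that the formula returns half the lambs in a herd of known composition.

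Evidence for this error is mostly indirect, so look in your own series for frequent zeros or implausibly few yearlings. Pooling will not recover lambs that crews missed.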